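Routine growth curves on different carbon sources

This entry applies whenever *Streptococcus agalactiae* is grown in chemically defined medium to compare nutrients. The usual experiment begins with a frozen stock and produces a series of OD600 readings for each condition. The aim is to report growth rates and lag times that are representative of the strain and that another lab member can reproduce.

Preculture in Todd Hewitt, switch to defined medium as late as possible, and verify *fabT* in the cultures you measure. Conditioning cells for just one to three nights in defined medium can select mutants of this fatty acid synthesis repressor.

1. Grow three or more colonies individually overnight in Todd Hewitt to obtain independent replicates.
2. Refresh in that broth to OD600 0.4 and bank a pellet for sequence comparison.
3. Remove carryover with two sugar-free washes, then inoculate at 0.05. A no-sugar control shows residual growth.
4. Allow one or two doublings for adjustment before fitting log-linear growth. List lag separately.
5. If the slope stays unsteady, permit only two or three same-day preparatory doublings in defined medium, which limits selection.
6. Sequence *fabT* from bulk inocula and endpoints, because mutants can also spread during measurement. Double peaks signal mixtures, but variants below 15–20% may not show.

How widely this selection occurs is unknown. Before relaxing the rule for a new strain or formulation, check that triplicate cultures in both media still read as wild type at the first and third passages.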